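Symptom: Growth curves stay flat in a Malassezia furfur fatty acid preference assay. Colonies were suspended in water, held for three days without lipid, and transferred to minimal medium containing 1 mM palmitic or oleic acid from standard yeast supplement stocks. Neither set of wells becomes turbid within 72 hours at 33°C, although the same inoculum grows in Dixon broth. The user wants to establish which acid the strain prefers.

The usual recipe borrows Brij-58 from work on Saccharomyces synthase mutants, but starved M. furfur does not grow on either acid in that detergent. Reducing its concentration will not help, and any past weak growth may have come from Dixon or Tween residues.

Remake the stocks with 10 mM acid in 10% Tergitol NP-40 (not Nonidet P-40). Warm, filter and dilute tenfold. Expect good growth with either acid and clear wells with Tergitol only. As only one M. furfur strain is documented, confirm by running both carriers with and without palmitic acid.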